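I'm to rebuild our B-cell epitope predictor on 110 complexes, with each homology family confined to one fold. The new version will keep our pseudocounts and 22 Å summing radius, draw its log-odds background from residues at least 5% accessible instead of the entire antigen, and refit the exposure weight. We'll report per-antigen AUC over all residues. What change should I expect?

Leakage between related antigens is the obvious worry, but keeping families together deals with that.

More interesting is that one class of negatives disappears from fitting and returns for scoring. A model that never sees such a class has little reason to learn what distinguishes it, and forfeits the credit for recognising it.

For us, that class is the protein interior. Much of the old table's strength comes from telling surface composition from core composition, and the new one will mostly compare surface with surface. I expect the sum's AUC to fall by a few hundredths. Refitting exposure won't recover all of it, though I can't put a size on the remainder. I might easily have blamed the dataset.

I'll propose leaving buried residues in the background, with no accessibility cutoff or matching. For each table, I'll score the sum alone and with exposure on identical folds, average the antigen AUCs within families, and compare family by family. Unless the 5% table comes out ahead, the rebuild will use all non-epitope residues.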